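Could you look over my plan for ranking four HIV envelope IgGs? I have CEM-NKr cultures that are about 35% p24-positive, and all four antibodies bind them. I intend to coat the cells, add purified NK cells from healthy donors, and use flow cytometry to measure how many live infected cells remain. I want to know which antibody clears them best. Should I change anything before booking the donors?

Your effectors are NK cells, which kill through contact and never have to enclose their target. CEM-NKr is a standard choice for that job, so keep it.

The line becomes a concern when monocytes must swallow it whole. It can then give background readings with active antibodies, probably because it is too large, and smaller primary CD4+ T cells are the better default. Reports on that problem are mixed, so compare both targets if you later study engulfment.

For now, proceed as usual:

1. Label the targets so that you can separate them from the NK cells.
2. Titrate each IgG, including irrelevant IgG, antibody-free and uninfected controls.
3. Add NK cells, keeping the ratio and incubation time constant across wells.
4. Stain for viability, then fix, permeabilize and stain p24.
5. Calculate percent killing as 100 × (A − B) / A, where A is the p24-positive percentage of live targets with NK cells alone, and B is that percentage with antibody added.

Rank the curves within each donor, since NK activity varies between people.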